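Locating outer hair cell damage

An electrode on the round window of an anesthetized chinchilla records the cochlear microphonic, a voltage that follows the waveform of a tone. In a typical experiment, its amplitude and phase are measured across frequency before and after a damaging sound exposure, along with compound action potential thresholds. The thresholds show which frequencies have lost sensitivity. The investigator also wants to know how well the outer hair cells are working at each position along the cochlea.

The round-window microphonic is a sum of currents from many hair cells, each with its own phase. At the peak of a tone's traveling wave, phase rotates so quickly that neighboring currents largely cancel. Toward the base, they add nearly in step.

A second tone, the suppressor, isolates part of this sum by saturating cells near its own place. Putting it beside the test tone, or probe, seems natural but selects the cancelling cells. With a 4-kHz probe, expect their contribution to be about 18 dB below the whole response. A suppressor about an octave higher isolates a contribution only about 8 dB down, which belongs to the suppressor's place.

1. Set the suppressor to the frequency of the place of interest, and divide by 2.1 to obtain the probe frequency.
2. Deliver the probe at 30 dB SPL and the suppressor at 55 dB SPL through separate speakers. Stronger suppressors may hide lost amplification.
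3. Subtract complex amplitudes at the probe frequency: residual = CM(probe) − CM(probe + suppressor), where CM is the microphonic.
4. For a residual D dB down, multiply the averages per condition by 2 × 10^(D/10) to match the probe-alone signal-to-noise ratio, assuming independent noise. The factor is about 13 at 8 dB and 125 at 18 dB.
5. Estimate noise as half the difference between repeats. Require baseline residuals at least 6 dB above it and repeatable within about 5 dB.
6. Sweep at a fixed ratio and plot the change after exposure against suppressor frequency.
7. For probes below about 2 kHz, look for steep phase slopes, which suggest neural contamination.

These values rest on limited chinchilla evidence and are untested for apical damage, other species or eardrum electrodes. Check that curves obtained at two ratios align with each other and with the threshold shifts.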